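A strong band in a pellet seems to say that the protein Gag has assembled into non-infectious virus-like particles. Yet a mutant can give that band without making recognisable particles, probably because clumped Gag leaves cells on membrane scraps that also sediment. The measurement accepts more things than its name admits.

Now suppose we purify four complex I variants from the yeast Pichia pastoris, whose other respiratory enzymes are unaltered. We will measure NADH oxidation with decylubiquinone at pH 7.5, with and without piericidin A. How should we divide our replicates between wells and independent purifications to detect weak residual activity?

Like the pellet, NADH consumption collects every contribution, and repetition only makes the inflated total more precise. Our membrane scraps would be NDH2, an alternative NADH dehydrogenase that piericidin doesn't inhibit. In Yarrowia it survives nickel-affinity and size-exclusion chromatography in varying amounts, so inactive mutants can look active and resistant. Pichia also has NDH2, so suspect the same.

Before counting replicates, switch to 200 µM deamino-NADH, which complex I uses and NDH2 essentially doesn't. Run NADH alongside for every purification, since activity that survives 1 µM piericidin only with NADH points to carryover. Then favour independent purifications, and require each deamino-NADH rate to exceed that of inhibited wild type before normalizing it to complex I content.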